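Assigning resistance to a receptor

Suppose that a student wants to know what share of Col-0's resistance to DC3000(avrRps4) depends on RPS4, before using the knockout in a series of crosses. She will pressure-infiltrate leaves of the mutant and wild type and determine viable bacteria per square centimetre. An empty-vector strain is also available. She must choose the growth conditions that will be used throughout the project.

Her most consequential choice is temperature. A routine assay at 22°C shows no defect, because backup defences protect the mutant as fully as wild type. SNC1 is one contributor: removing it as well allows roughly thirtyfold more bacterial growth, though some protection survives. At 24°C the single knockout is completely susceptible, whereas wild type remains resistant. Why the backup fails is not known.

Laboratories do not all agree on this result, so she should verify it with her own allele and equipment. She raises and infects both genotypes at 22°C and 24°C, under equal light and humidity, and repeats with the chambers interchanged. Each genotype receives both strains. Protection equals the empty-vector log count minus the avrRps4 log count, and RPS4's contribution is the protection that the mutant loses.

Wild type must be protected for this subtraction to be useful, which rules out 28°C. She reports both temperatures along with the accession and, provided the shift appears, adopts 24°C for measuring RPS4's contribution.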